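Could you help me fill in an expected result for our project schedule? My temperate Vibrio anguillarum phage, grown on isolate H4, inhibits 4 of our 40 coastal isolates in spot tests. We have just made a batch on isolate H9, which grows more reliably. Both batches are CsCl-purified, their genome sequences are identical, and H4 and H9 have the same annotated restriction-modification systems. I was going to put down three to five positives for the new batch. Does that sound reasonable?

That interval is much too tight. With nothing else to go on, I would allow from about one positive to the high twenties. Your 4 of 40 describes the phage as made by H4, and a different producer can take a spot-test range from roughly 10% to as much as 70%. It can also narrow it or leave it alone.

Your checks cannot settle this. The suspected cause is host-dependent methylation that shields phage DNA from restriction. Those marks would travel through CsCl inside the particle and go unread in ordinary sequencing, and matching genes need not be equally active.

Here is what I would do.

1. Look for other phages your group has grown on both isolates. If H9 generally gives broader stocks, move your central estimate up by a similar amount.
2. Grow one plaque-purified isolate of your phage on each host, and label the stocks separately.
3. Match their titres and spot them on the same lawns in triplicate, distinguishing clear, turbid and absent zones.
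4. Calculate Dice similarity, 2c/(a+b), with a and b the positives for each stock and c the positives in common. Save genetic explanations for comparisons between phages grown on one host.
5. If the fresh stocks differ, gradient-purify and retest them to exclude soluble inhibitors. Sequence both, checking the reads for host prophages as well as mutations.
6. Plate dilutions on the positive isolates, because concentrated phage can clear a lawn without multiplying. Divide each titre by that stock's titre on one common reference strain to get efficiency of plating.
7. Pass each stock through the opposite host. If the range follows the latest host, the effect is reversible and non-genetic. Compare native DNA modifications before calling it methylation.

Please don't treat 70% as a target. It reflects limited evidence from high-titre spots with turbid zones included, and you should expect little gain among isolates that lack the receptor.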